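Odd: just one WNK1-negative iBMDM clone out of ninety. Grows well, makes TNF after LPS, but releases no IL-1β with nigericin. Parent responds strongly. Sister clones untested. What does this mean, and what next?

My best bet is that this clone survived because its inflammasome was already broken. WNK1 restrains NLRP3 by limiting chloride and potassium loss, so losing it should increase IL-1β. Null iBMDMs with an intact pathway seem to be lost during cloning, probably by pyroptosis, though that is unproven. iBMDM clones can lose ASC or other inflammasome components, and normal TNF only shows that LPS signalling works.

First, blot parent and clone, with and without LPS, for ASC, NLRP3, caspase-1, gasdermin D and pro-IL-1β. Alongside, test five or six sisters with 100 ng/mL LPS for four hours, then 10 µM nigericin for an hour, reading IL-1β and LDH. Unresponsive WNK1-positive sisters would point to clonal variation.

Include transfected poly(dA:dT) to activate AIM2. If both stimuli fail, suspect ASC, caspase-1 or gasdermin D. If only nigericin fails, look at NLRP3 or upstream. Normal LDH release without IL-1β suggests missing pro-IL-1β.

If everything is present, sequence the locus and re-express guide-resistant WNK1 to test for rescue. For independent evidence, assay fresh pools made with two guides within a week of editing, before the nulls are lost. WNK463 on the parent is quicker, though it inhibits all four WNKs. Freeze early vials of the clone now.

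For inflammasome work, skip cloning and use Wnk1-floxed cells, either CreERT2 iBMDMs assayed after 48 hours of 4-hydroxytamoxifen or primary LysM-Cre BMDMs. If you only need stable nulls, start from a line lacking NLRP3, ASC or caspase-1.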